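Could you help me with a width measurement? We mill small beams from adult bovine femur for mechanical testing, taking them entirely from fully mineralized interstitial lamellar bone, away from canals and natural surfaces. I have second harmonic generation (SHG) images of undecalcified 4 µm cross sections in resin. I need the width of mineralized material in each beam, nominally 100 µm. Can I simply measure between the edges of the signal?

Yes, you can. The SHG edge misleads at forming lamellar surfaces, where unmineralized deep osteoid can shine more brightly than the bone and extend the signal several micrometers past the mineral. Those surfaces need a registered mineral map of the same section. Your beams come wholly from mineralized interstitial bone, so every edge is a machined face without osteoid. Collagen and mineral end together, and no extra map is needed.

First, calibrate pixel size with a stage micrometer, and check that the images are unsaturated, since clipping shifts apparent edges. Use sections cut square to the beam, because oblique cuts can exaggerate width.

Next, draw several intensity profiles perpendicular to the faces, avoiding chips and lacunae. Place each edge where the signal is halfway between the resin background and the bone just inside. Using that local level allows for lamellae whose brightness differs with orientation.

Finally, multiply the distance between edges by the pixel size, and report the mean and spread for each beam as its mineralized width.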